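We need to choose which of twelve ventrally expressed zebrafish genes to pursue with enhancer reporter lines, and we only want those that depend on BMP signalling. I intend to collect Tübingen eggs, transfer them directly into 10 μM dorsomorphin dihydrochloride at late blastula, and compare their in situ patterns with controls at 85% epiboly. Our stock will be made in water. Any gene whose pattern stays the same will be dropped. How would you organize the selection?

Your shortlist depends on the inhibitor working, so dechorionate the embryos before treating them. Your conditions give moderate dorsalization in Tübingen embryos without chorions, and a much weaker effect in those that keep them. The weakening is the less secure of those two points, but direct transfer risks making real BMP targets look unresponsive, and your rule would then discard them.

1. Prepare a 10 mM stock in water, divide it into aliquots and store them at −80°C.
2. Remove the chorions in time to dose at late blastula. Use one technique and the same handling throughout, so that differences in expression can't be put down to preparation. Keep the embryos submerged in agarose-lined dishes.
3. Divide each clutch in two. At late blastula, give one half 10 μL of stock per 10 mL of medium and the other half 10 μL of water per 10 mL.
4. Continue the exposure until 85% epiboly, then fix both halves.
5. Before using the candidate probes, stain a sample of each batch for aldh1a2 and cyp26a1. In a successfully treated batch, the strong aldh1a2 domain spreads towards the ventral midline and the ventral cyp26a1 domain is missing. Signal from cyp26a1 in the margin or anterior neurectoderm doesn't mean the treatment failed.
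6. Stain for the twelve candidates in siblings from batches that pass, developing treated and control samples for the same time.

Rank the genes by how clearly and consistently their ventral expression shrinks or fades. Because the dorsalization is moderate, count a smaller domain as a response, and treat an unchanged gene as a lower priority without calling it BMP-independent.

Don't drop any gene on the strength of an intact batch that barely dorsalized. Redo that batch at the same 10 μM with chorions removed, and build your reporters from the strongest responders in the confirmed batches.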